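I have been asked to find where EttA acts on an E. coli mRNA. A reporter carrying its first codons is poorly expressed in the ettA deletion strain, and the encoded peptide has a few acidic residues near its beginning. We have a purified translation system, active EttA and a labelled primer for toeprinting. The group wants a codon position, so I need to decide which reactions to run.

Normally I would look for a band that EttA clears, but acidic peptides can destabilise ribosomes, and a ribosome that falls off leaves no toeprint. I also need ATPase-deficient EttA-EQ2, which binds ribosomes and cannot leave. It traps some at initiation, yet others can elongate and be caught at the motif. I will run buffer, active EttA and EttA-EQ2, starting at 5 µM protein, on the native template and one with the acidic residues changed to asparagine or glutamine. An internal EttA-EQ2 band lost on neutralisation suggests the site, even if buffer shows nothing.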